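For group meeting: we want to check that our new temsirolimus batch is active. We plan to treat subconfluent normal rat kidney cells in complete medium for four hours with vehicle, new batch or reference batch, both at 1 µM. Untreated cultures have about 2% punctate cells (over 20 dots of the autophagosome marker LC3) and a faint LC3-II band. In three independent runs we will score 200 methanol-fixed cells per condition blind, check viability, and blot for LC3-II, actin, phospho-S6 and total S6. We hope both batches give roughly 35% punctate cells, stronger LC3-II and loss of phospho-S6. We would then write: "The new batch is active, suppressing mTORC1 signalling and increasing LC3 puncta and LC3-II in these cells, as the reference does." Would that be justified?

I need to check whether the hoped-for results would support each part of that sentence.

The first thing I wonder about is flux. More LC3 puncta and LC3-II can reflect either increased autophagosome formation or blocked degradation, and these measurements cannot separate the two. But the sentence only says that puncta and LC3-II increase, which is exactly what is measured. A lysosomal inhibitor arm would address a claim we are not making.

Could the LC3 changes come from nonspecific stress with an inactive batch? Viability covers overt toxicity, and phospho-S6 gives separate evidence about the pathway. Temsirolimus inhibits mTORC1, which lowers S6 kinase activity, and four hours should be ample for S6 dephosphorylation. Total S6 distinguishes that from loss of the protein. Subconfluent cells in complete medium should have a good starting signal, and the vehicle lane will show whether they do. It also controls for solvent and handling.

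Is there room to see an LC3 response? Rapamycin analogues can be weak inducers in some cells, so 35% remains an expectation. However, the baseline is only 2% with a faint LC3-II band, and the reference batch will show what these cells can do. The hoped-for change is about 4 versus 70 cells out of 200, far beyond counting noise, and blind scoring over three independent runs covers bias and reproducibility. Methanol fixation is suitable for LC3, and because the stain detects the cells' own protein in the design as described, overexpression aggregates are not at issue.

Then there is the dose. At 1 µM I expect mTORC1 signalling to S6 to be maximally suppressed, so a partly degraded batch could look just like the reference. That would defeat a claim of equal potency. Our claim, though, is that the batch is active, and "as the reference does" says that both produce these effects. It does not require matching dose-response curves.

The wording therefore stays within what the experiment measures. I would run it as planned, and if the expected changes appear against vehicle across the three runs with viability preserved, the sentence is justified as written.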